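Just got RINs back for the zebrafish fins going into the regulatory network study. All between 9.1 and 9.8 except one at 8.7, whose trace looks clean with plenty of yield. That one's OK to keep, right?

Yes, keep it. A RIN of 8.7 is comfortably above the usual RNA-seq cutoff of 7 or 8, and a clean trace with good yield is just what you want. The gap between 8.7 and 9.1 is too small to worry about, and losing a replicate would cost your network analysis more.

Prepare it alongside the others with the same input amount and protocol, and record the RINs in your sample sheet as usual. Since you have plenty, put a spare aliquot at minus 80 °C in case any library needs repeating.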